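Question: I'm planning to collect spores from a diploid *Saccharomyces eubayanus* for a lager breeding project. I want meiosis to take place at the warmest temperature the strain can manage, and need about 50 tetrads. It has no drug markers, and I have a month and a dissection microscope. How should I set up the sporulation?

Best answer: "The warmest it can manage" assumes that the strain has a single cutoff. Tolerance is always measured through some protocol, though, and another protocol may put the cutoff elsewhere. If you step up the temperature using only the customary shaken acetate, you might stop several degrees short.

In its relative *S. uvarum*, and in *S. cerevisiae*, acetate plates can give plentiful spores at temperatures where liquid nearly fails. The effect is unexplained, and for your species it is only a suspicion, so run both methods at, say, 20, 25 and 30 °C.

For the plates, grow three colonies overnight in 5 mL YPD each at 25 °C, resuspend in 450 µL water, and spread 150 µL per plate. After ten days, count four-spored asci among at least 200 cells, twice. Choose by tetrad yield, and don't rule out a temperature until it has failed on agar too.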